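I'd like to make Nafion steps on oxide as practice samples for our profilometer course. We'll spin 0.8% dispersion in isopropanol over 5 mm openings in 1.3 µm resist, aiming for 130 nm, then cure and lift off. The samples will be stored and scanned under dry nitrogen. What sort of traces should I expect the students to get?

Swelling with room humidity is the first thing most people would mention, and your dry nitrogen removes it. I'm less sure of the edges, because you are asking a small ridge to cut off a layer that starts hundreds of times thicker than it finishes. By the time such a ridge is uncovered, the material is probably too stiff to draw apart, so the boundary gets made later by ripping.

With solids near 0.3% by volume, your film amounts to over 40 µm of dispersion above a 1.3 µm ridge. I would be prepared for ragged steps, folded flaps or missing patches, and students might read a flap as extra thickness. I can't promise that outcome, as the evidence is sparse.

For a better chance of intact steps, make the resist about a hundred times the final Nafion thickness instead of ten. Use 15–20 µm of AZ 4620, whose deep wells help each patch dry detached from the rest. Spin for 3–10 seconds at 750–1000 rpm and cure for 20 minutes at 120 °C. Work out the stripping on one sample, then scan it for rims and true central height before making the class set.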